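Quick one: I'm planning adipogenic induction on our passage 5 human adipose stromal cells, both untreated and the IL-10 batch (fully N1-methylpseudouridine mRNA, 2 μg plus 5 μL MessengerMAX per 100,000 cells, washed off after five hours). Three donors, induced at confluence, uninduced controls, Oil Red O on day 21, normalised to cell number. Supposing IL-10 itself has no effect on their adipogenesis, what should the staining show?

With IL-10 itself assumed inert, I'm left asking whether the transfection could leave a mark three weeks later. My first thought is innate RNA sensing, since interferon signalling can suppress adipogenesis and 2 μg per 100,000 cells is a generous dose. To lower day 21 staining, though, the response would need to be strong and last through commitment. Full N1-methylpseudouridine substitution greatly reduces that sensing, and with reasonably clean RNA I'd expect any residual response to fade within days, while the induction cocktail keeps acting for weeks.

Next I wonder about toxicity, because sparse cultures differentiate poorly and normalising to cell number wouldn't correct that. But exposure lasts only five hours, and both groups are induced at confluence, so modest early losses should at most delay the start. Could leftover transfection lipid take up the stain? The amount is tiny compared with the triglyceride in differentiating cells, and it faces a wash and three weeks of medium changes, so I'd dismiss that too.

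I therefore expect both induced groups to show clear red lipid droplets in a proportion of cells, with similar Oil Red O per cell in the untreated and IL-10 cultures from each donor. Uninduced controls should show little staining in either group. Passage 5 cells should still differentiate, although the donors may differ from one another more than the treatments do, so I'd compare within each donor.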